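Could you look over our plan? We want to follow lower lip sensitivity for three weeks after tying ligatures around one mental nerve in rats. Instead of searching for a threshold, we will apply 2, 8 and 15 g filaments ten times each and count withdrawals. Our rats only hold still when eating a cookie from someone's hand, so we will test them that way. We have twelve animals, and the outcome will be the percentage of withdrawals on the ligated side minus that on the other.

Counting withdrawals still requires forces that span the threshold. In feeding rats, chin thresholds average about 16–32 g, so your three filaments could yield mostly zeros.

1. Train the rats for about 12 days to rear and eat without pausing. Take the cookie away whenever they snatch, since snatching looks like withdrawal.
2. Add 26, 33 and 40 g filaments. Record three baselines and check that responses go from rare to frequent across the series.
3. Press clear of the midline until the filament bends. Count flinches and quick withdrawals, but not curious turning.
4. Include shams, and hold rewards and any approved fasting constant.
5. For each force and side, subtract the baseline percentage from the postoperative percentage, then compare that change with shams.

Do not rely on your left–right subtraction. The uninjured threshold can rise after surgery, reducing withdrawals there and making an unchanged ligated side seem hypersensitive. Evidence for this is limited and comes from threshold measurements, so inspect both sides' curves. Claim hypersensitivity only if ligated-side responses increase.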